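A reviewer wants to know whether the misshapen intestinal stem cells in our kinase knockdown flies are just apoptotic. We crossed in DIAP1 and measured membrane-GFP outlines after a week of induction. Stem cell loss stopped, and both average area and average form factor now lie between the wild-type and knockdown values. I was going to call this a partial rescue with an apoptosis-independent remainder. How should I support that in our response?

Both halves of that claim need another check. The remainder could come from DIAP1, which is capable of enlarging otherwise normal stem cells. The apparent shape rescue could reflect having fewer very large cells, since those are the most convoluted in any genotype.

1. Repeat the induction with your three genotypes and an age-matched cross carrying DIAP1 without RNAi.
2. Claim residual enlargement only if knockdown plus DIAP1 exceeds that new group. Describe a tie as inconclusive.
3. Graph form factor against area for each genotype. If it falls with size, select an interval from your own data where all groups have comparable areas.
4. Within it, compare gut medians by Mann–Whitney test. Lower form factor in knockdown plus DIAP1 than in DIAP1 alone supports persistence, while a higher value than in knockdown alone supports rescue. Inspect aspect ratios to see whether elongation contributes.
5. Send the reviewer cell counts, alternative intervals and the unrestricted comparison, because enlargement may be a real part of your phenotype.

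Evidence for DIAP1's size effect is limited, so let your new cross establish its magnitude.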